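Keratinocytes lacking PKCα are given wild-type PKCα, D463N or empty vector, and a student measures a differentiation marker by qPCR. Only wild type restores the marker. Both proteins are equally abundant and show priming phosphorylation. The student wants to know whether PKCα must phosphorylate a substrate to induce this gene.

**1. Is catalysis shown to be necessary?**
No. Despite priming, D463N binds ATP over 1,000-fold more weakly than wild type and may lose non-catalytic functions too.

**2. What should be added?**
Test D463H at matched levels, and measure all three proteins' ATP affinities by titration. D463H is equally inactive but mimics or exaggerates wild type.

**3. What would rescue by D463H mean?**
Catalysis would be dispensable here, although this allele might bypass a normal requirement. Labs report mixed results, so check its turnover and effects against wild type at endogenous expression.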